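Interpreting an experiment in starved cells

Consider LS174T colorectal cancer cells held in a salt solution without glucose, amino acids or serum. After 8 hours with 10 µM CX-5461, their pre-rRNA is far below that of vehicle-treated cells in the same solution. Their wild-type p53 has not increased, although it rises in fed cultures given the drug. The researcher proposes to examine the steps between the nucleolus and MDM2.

The customary reading of flat p53 is that signalling has failed downstream, and its weakness is that it assumes the drug did its first job. That assumption can fail in cells deprived of glutamine alone. There, 1 µM may leave pre-rRNA and p53 unchanged despite ongoing uL5/uL18 synthesis, and about 10 µM may be needed to move both.

Here, however, pre-rRNA has fallen sharply against the proper vehicle control. The dose is effective, and the researcher can proceed as proposed without searching for a higher one.

The leading explanation is that total starvation suppresses translation, limiting the new uL5 and uL18 available to inhibit MDM2. This is probable but unproven, so she should test it. She can pulse-label newly made proteins in fed and starved cultures, examine uL5 and uL18 synthesis, and immunoprecipitate MDM2 to compare how much of each is bound. The cells should remain starved through washing and collection, because returning glutamine can induce p53 and erase the very state she wants to explain.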